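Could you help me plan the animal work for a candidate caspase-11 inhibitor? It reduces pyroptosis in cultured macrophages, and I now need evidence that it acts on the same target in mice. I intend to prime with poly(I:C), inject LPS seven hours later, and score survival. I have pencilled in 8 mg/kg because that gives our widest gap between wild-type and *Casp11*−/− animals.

That gap could mislead you, because primed mice may still need TLR4 to die at moderate doses. Blocking TLR4 alone would then rescue them.

1. Titrate LPS in PBS around 25 mg/kg, a provisional figure from one colony, in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice.
2. Observe past 48 hours, and take the lowest dose that consistently brings *Tlr4*−/− animals to humane endpoints.
3. Accept losing roughly three quarters of the *Casp11*−/− group. If they have no advantage left, use another readout.
4. At that dose, require your candidate to outperform vehicle in *Tlr4*−/− mice as well as wild types.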